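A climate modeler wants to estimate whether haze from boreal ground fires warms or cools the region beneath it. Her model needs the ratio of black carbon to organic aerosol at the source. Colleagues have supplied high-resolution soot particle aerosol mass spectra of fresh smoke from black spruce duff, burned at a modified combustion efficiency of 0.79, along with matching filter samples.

Question 1. What is wrong with the usual total of all carbon clusters?

It can overstate black carbon tenfold here, probably through laser charring of organics, biasing her model toward warming.

Question 2. What should she enter instead?

She should sum only C₁⁺–C₄⁺, since C₅⁺ leads the excess. She divides by collection efficiency and a matching four-ion relative ionization efficiency, then by concurrent laser-on organic aerosol.

Question 3. How can she confirm it?

Evidence is sparse, so she should compare against thermal-optical elemental carbon/(1.8 × vapor-corrected organic carbon).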